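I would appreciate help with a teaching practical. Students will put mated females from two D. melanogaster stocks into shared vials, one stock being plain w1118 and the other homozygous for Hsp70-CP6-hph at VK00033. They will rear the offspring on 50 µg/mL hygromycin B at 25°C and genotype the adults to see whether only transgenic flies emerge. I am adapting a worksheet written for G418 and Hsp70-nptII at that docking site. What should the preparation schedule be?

The largest change to your schedule is a week of heat shocks. This hph line is not resistant enough for selection when reared at a steady 25°C, so your students could have few flies or none to genotype. The worksheet omits heat because uninduced Hsp70 at VK00033 suffices for G418, as it does for puromycin and blasticidin.

The simplest course is to obtain the worksheet's nptII stock and use 350 µg/mL G418, unheated. If the class must use hygromycin, allow about three weeks for a pilot and three for the practical.

For the pilot, prepare food with solvent alone and with hygromycin B at, say, 35, 45, 55 and 65 µg/mL. Do not assume that 50 is right, since effective doses vary up to roughly twofold between backgrounds. Set up each stock separately on each food, with equal numbers of parents and replicate vials.

Keep the vials at 25°C for the first 24 hours. Then put all of them, including the solvent controls, in a 37°C water bath for 30 minutes. Heat can be lethal, so let the water reach only three-quarters of the way up to help the parents through. Move the vials back to 25°C and repeat every other day for a week. Take out the parents, rear for two further weeks, and count the adults.

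Choose the lowest concentration at which no w1118 offspring survive and the transgenic count stays close to that on heated solvent food. Widen the series if none qualifies.

Have the students use females already mated within their own stock. That keeps the carriers homozygous, which is the genotype this treatment is known to work for. Crossing the stocks would give heterozygotes, which need their own dose test with and without heat.

Leave the source stocks unheated on regular food, and run the class vials at the pilot's dose with the same bath schedule.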